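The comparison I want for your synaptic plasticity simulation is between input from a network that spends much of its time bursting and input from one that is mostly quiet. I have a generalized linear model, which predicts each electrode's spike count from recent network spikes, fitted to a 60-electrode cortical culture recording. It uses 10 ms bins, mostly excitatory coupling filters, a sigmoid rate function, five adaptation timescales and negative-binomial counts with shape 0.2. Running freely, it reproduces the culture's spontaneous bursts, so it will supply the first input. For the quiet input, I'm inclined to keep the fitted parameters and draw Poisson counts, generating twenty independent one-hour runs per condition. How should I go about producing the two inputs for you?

Switching to Poisson counts preserves the expected count for a given spike history, so it leaves the excitatory feedback intact. It would quiet the network only if bursts depended on the extra noise. With shape 0.2, the negative-binomial variance is the mean plus five times the mean squared. At an illustrative resting mean of 0.01 spikes per bin, that is only 5% above Poisson, so the small events that seed bursts would remain about as common.

The distributions separate once activity grows. At a mean of one, the negative binomial gives zero about 70% of the time, against 37% for Poisson. It compensates with occasional large counts, which can help ignition, but the sigmoid caps their downstream effect, while the frequent zeros let developing bursts die. Poisson draws pass excitation along more reliably. Couplings fitted under erratic firing could therefore sustain as much bursting, or more, once that variability is removed.

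Adaptation is unlikely to rescue the quiet condition, because it builds after activity and then decays, ending bursts without preventing their return. Sampling is not a concern, since twenty one-hour runs should contain ample events if bursts recur over seconds to minutes. However, reproducing the culture does not guarantee much time spent bursting, as cortical cultures often separate brief bursts with long silences.

The Poisson swap thus carries a substantial risk of erasing or reversing the intended contrast, although its direction cannot be settled without running the model. Keep negative-binomial counts for both inputs and vary a single multiplier on the excitatory coupling filters, which is very likely to control bursting predictably. Lower it until bursts are rare for the quiet input, and raise it above one for the bursting input only if needed. Choose the values from short pilot runs that measure time spent bursting, then generate the twenty runs per condition. Supply mean firing rates alongside them, because plasticity responds to rate as well as burst structure.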